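What happens when the negative control is partly positive?

Give plant cells an inducible gene for making the growth hormone auxin, and it may leak enough to promote growth without any inducer. Compare induced cells only with uninduced ones, and a helpful gene looks useless.

Or try tracing radio noise in a deuterium magnetic resonance scan by switching off the room lights. They can go on interfering in the dark, probably because their electronics remain powered, so you wrongly acquit them. Each comparison hides an effect by including it on both sides.

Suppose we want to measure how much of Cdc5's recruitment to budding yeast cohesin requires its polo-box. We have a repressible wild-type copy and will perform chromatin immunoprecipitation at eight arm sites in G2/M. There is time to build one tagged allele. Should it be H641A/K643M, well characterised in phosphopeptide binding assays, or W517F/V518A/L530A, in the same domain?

Whichever we build will define "no docking", so any docking it retains will be scored as something else. An incomplete mutant is our uninduced culture or darkened room, and would make us underestimate the polo-box.

Analogy can't tell us which allele is incomplete, but for this kinase and partner the answer is known. H641A/K643M removes only the phosphate pincer and, despite its poor binding in vitro, leaves roughly 50–70% of the signal in cells. W517F/V518A/L530A alters the peptide-binding cleft and leaves almost none.

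Build the second, under its native promoter. It cannot sustain growth, so leave the wild-type copy on until the cells are arrested in G1. Repress for about 30 minutes, release into G2/M with repression maintained, and confirm equal protein levels before comparing signals.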